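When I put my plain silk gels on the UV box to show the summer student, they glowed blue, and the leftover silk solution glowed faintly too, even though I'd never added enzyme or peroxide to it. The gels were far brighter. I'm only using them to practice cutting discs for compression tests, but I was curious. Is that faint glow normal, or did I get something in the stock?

That faint glow is normal and no reason to suspect your stock. Silk fibroin has some fluorescence of its own, from its aromatic amino acids and traces of oxidation products that form naturally and during degumming. The gels are much brighter because HRP and peroxide join tyrosines into dityrosine, which glows blue under UV. Your student was effectively seeing the crosslinks.

Carry on with the discs. Just keep the stock in the fridge and replace it if it turns cloudy, smells or starts to thicken. When you move to real compression samples, leave those off the box, since UV and drying can change them. For a nice demonstration, put water, silk solution and a gel side by side in matching tubes, with the UV shield down.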